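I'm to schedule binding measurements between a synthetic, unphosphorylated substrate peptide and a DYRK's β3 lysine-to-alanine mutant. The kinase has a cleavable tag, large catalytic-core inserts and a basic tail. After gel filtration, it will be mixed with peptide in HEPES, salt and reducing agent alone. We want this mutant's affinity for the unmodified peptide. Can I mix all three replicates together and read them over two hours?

I'd be leaving a nominally dead catalyst with its substrate, and any surviving activity adds up over time. That matters with divergent DYRKs, whose lysine mutants can be half active even when dominant negative. If the peptide were gradually phosphorylated, my later readings would describe a different ligand, and I'd need to screen for a better mutant.

But phosphorylation requires a phosphate donor. This buffer has no ATP, and gel filtration removes free nucleotide, so even wild type couldn't turn over the peptide.

I'll keep the lysine mutant, mix the three replicates together, let them equilibrate and read them in one session.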